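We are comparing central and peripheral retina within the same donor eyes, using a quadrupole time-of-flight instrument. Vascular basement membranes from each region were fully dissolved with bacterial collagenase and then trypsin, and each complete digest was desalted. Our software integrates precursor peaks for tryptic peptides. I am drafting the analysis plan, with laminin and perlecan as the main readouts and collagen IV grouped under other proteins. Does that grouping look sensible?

Make collagen IV a main readout. Although your search misses the helical fragments left by collagenase, the complete digest retains the resistant NC1 domains, which probably explain why its signal stays strong. Plan on roughly an eighth to a fifth of matrix peak area, several times the nidogen 1 share. For each region, calculate 100 × summed collagen IV area / total matrix area, and look for about twice as much α1 as α2. The range has limited support, so verify it on your instrument. If the signal is faint, inspect dissolution and NC1 peptides first.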